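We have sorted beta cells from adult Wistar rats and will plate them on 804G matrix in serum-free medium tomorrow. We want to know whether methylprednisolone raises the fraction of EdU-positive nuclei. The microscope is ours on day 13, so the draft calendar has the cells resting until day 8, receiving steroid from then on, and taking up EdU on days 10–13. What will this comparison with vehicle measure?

Extra labeled nuclei require cells that were responsive at first dosing. By day 6, these cultures can be alive yet unresponsive to glucocorticoids, so a flat result after a day 8 start cannot establish inactivity. The first dose must therefore come by day 3.

Cells must also enter S phase during labeling. Early, continuous exposure keeps recruiting them for about two weeks, so a late pulse still works.

Both conditions are met by extending treatment. Dose from day 1 through day 13, renew every three days, and keep EdU on days 10–13.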